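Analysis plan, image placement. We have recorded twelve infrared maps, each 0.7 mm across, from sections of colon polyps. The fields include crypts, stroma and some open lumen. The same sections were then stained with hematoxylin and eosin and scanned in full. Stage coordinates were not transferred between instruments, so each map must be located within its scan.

We will label background 0 in both images, using raw integrated absorbance and near-white stain pixels, then cluster the tissue at matched pixel size. Plain mutual information (MI) rewards even tissue lying consistently on glass, so it favors background-rich positions despite the separate label. We will therefore maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here α = 0.25, m is the fraction of pixels that are background in exactly one image, and b is the fraction in both. MI includes background, logarithms share one base, and the last term is zero when b = 0. Tissue clusters remain free to pair in any way.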